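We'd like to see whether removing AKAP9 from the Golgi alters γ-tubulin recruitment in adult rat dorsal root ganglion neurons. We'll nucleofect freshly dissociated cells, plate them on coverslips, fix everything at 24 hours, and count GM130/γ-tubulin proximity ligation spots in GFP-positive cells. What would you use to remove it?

Expressing a blocker and looking for a loss resembles experiments in which failing health masquerades as inhibition. That confusion needs enough exposure for damage to build. The Golgi-displacing AKAP9 fragment gets enough during multi-day regrowth movies, where dying neurons inflate initiation failure. Those call for fluorescently marked CRISPR knockout, which lowers AKAP9 by 48 hours and blocks initiation through 64.

Your cells, however, are all fixed at 24 hours, so prolonged expression never occurs. Use the fragment, which works well for this early readout, whereas knockout can't be assumed to have acted yet. Nucleofect 0.5–1 µg alongside GFP, replace the medium after two hours, and compare spots per neuron with controls fixed at the same time.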